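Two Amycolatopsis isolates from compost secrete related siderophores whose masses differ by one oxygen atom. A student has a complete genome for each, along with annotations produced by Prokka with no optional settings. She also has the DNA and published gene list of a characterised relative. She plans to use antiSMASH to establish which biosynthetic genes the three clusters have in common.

**1. Which files should she analyse, and how?**

She should use bare nucleotide sequences for all three, running `antismash --taxon bacteria --genefinding-tool prodigal --cb-knownclusters --output-dir isolate1 isolate1.fasta` and its equivalents. She then pairs genes by protein similarity and order, retains published names, and transfers locus tags by position and strand, marking unmatched calls.

**2. Why could the annotated files mislead her?**

Prokka finds RNAs first and rejects coding sequences overlapping them on either strand. A questionable tRNA could therefore erase a hydroxylase, seemingly explaining the mass difference. antiSMASH would repeat the error, since it only predicts genes in records that have none. The frequency of this failure has not been established.

**3. How should she judge a disputed or missing gene?**

She should run tblastn, examine the expected interval, and see whether Prokka's `--cdsrnaolap` restores it. An intact, conserved frame opposite a poorly paired tRNA is "present with an annotation conflict", although its activity remains unproven. Other genes are present, disrupted, absent or, where sequence runs out, unresolved.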